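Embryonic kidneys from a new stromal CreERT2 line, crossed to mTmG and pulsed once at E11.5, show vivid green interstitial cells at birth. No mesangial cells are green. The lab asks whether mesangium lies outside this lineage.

Answering yes could mistake failed recombination for unrelated ancestry. Expected labeled clones equal contributing progenitors multiplied by recombination probability, regardless of brightness. That probability can differ over tenfold among Rosa26 reporters, so several expected mesangial clones can become none while abundant interstitial clones persist.

Therefore, change only the reporter. Breed R26R-EYFP and mTmG littermates, compare labeled cells per live cell within several litters, and reexamine mesangium with whichever labels more. The fainter EYFP wins decisively with Wnt2-CreERT2, but this line needs its own comparison before any fate is excluded.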